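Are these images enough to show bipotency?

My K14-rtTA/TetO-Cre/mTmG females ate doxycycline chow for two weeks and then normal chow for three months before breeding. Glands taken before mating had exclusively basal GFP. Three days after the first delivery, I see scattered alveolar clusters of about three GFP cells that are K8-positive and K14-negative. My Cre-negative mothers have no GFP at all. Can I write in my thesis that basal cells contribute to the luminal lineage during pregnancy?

Not yet. What you can write is: "These clusters probably reflect doxycycline-independent recombination in luminal cells during pregnancy and do not establish basal origin."

Your driver can leak once the mice are pregnant, and none of your checks would catch it. The washout and virgin samples came too early. Cre-negative mothers have no Cre to leak. K14 staining shows what a cell expresses today, while GFP records even fleeting Cre activity in its past.

Breed females with the complete genotype that have never eaten the doxycycline chow, and harvest three days after their first delivery. Reports of this leak are sparse, so your own rate matters. In both groups, measure luminal clones per epithelial area, clone sizes and the percentage of luminal cells with GFP. Subtract the never-induced mean from the induced mean, treating each mouse as a replicate.

If nothing remains, you have no evidence of bipotency. If something does, check it by labeling the luminal lineage almost completely and looking for dilution through pregnancy. Normally that fraction holds steady. A drop supports basal input only after you exclude expansion of luminal cells that escaped labeling.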